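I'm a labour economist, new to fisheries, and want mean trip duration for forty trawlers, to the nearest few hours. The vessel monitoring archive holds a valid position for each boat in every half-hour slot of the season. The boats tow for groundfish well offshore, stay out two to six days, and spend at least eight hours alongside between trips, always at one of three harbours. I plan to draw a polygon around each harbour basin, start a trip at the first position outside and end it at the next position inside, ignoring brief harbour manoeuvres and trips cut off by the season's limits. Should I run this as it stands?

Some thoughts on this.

The main question is whether time outside the polygons differs from time on a trip by more than a few hours. Gaps in transmission could hide a port call and merge two trips, but the archive has a valid position in every slot. A quick turnaround could also slip between positions, but eight hours alongside leaves roughly sixteen of them in harbour. Landings at an unmapped port are ruled out because the boats use only these three.

Timing error comes next. The first position outside follows the true departure by about a quarter of an hour on average, and the first position inside follows the true arrival by a similar amount. Those delays largely cancel, leaving individual errors typically under half an hour and a much smaller error in the mean. Steaming between berth and basin boundary should add little at the precision required.

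Could fishing and lying in port be confused? That would matter for boats working at the harbour mouth, but these tow well offshore. Brief boundary crossings from shifting berth or position jitter are easily distinguished from trips of at least two days, and the plan already discards them. Dropping trips cut off by the season's limits slightly favours shorter ones, since long trips are more likely to straddle a boundary. Over a season of ordinary length, with trips confined to two to six days, that effect should be small.

None of these risks is likely to move the mean by a few hours. The method can be run as it stands, with high confidence that it will give mean harbour-to-harbour duration to the accuracy needed.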